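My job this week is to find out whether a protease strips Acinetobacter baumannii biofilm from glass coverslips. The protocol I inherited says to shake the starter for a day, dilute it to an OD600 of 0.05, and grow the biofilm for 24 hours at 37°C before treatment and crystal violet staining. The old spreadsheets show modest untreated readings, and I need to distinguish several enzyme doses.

I need plenty of biofilm to remove, so I will keep the starter off the shaker. Dilution sets cell density without resetting how the cells grew, and static starters yield much heavier biofilm on glass at 24 hours. I will give a fresh colony about a day in undisturbed low-salt LB at 37°C, mix at harvest, and dilute promptly to 0.05 for all doses and controls. Since I cannot predict the exact gain, I will first check blank-corrected staining from three independent cultures per starter condition, keeping age and inoculum density equal.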